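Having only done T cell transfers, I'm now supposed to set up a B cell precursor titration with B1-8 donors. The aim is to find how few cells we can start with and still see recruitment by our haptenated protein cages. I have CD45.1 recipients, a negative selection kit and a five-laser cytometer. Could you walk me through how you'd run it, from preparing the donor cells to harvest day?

Run it much like a T cell transfer, but titrate by the number of NP-binding cells, since only the lambda-bearing fraction of B1-8 B cells binds NP. Check that your donors are CD45.2 and which allele they carry, because B1-8hi has about tenfold higher affinity and will give a different threshold.

On day minus one, mash a sex-matched donor spleen through a 70 µm strainer into cold PBS with 2% serum and EDTA, then run the B cell negative selection. Stain an aliquot for B220, lambda and NP-PE, expecting roughly 5 to 15% binders. Leave the cells for transfer unstained, since the probe engages their receptors.

I'd start with 100,000, 10,000, 1,000 and 100 NP-binding cells, with four or five recipients each. Dilute into CD45.1 splenocytes as carriers to limit losses, wash into plain PBS, and inject 100 to 200 µl by tail vein, without irradiation. Include an immunized group without transfer and a top-dose group given unhaptenated cages. Only around 5 to 10% of cells typically engraft, so harvest three extra top-dose mice on day zero to estimate your real starting frequency.

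On day zero, give 5 to 10 µg of cages in AddaVax subcutaneously, 50 µl on each side of the tail base. Use one conjugation batch throughout, because hapten density affects recruitment.

Harvest inguinal and iliac nodes on day 7 or 8. After Fc block, stain for viability, a dump channel, B220, CD19, CD45.1, CD45.2, CD38, GL7, Fas, CD138, lambda and NP. Gate germinal center cells as CD38-low, GL7-positive and Fas-positive, then identify donors using both congenic markers, since the host mounts its own NP response. Add counting beads and acquire the whole sample at low doses.

Define recruitment beforehand, for example at least 20 donor germinal center events and clearly above the no-transfer background. Report the fraction of mice positive at each dose, then repeat with threefold steps around the point where responses disappear.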